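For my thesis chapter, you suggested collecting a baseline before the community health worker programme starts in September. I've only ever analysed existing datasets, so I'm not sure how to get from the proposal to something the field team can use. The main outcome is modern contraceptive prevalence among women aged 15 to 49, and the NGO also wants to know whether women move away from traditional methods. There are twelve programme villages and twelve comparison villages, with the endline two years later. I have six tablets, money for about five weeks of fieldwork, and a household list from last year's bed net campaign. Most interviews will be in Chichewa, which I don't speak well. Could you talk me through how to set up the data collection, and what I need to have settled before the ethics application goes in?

Adapt the DHS or PMA women's questionnaire, run it in ODK or KoboToolbox, and hire an experienced Chichewa-speaking supervisor and six female interviewers. Start with ethics, since local and university approval can take two or three months.

1. Fix the sample. About 35 women per village gives 840, or seven interviews per tablet daily for 20 days. With 24 villages, expect to detect only differences of roughly 15 points, so run a clustered power calculation and discuss it with the NGO now.
2. Update the bed net list with village guides, since it will miss new households. Sample randomly, invite all eligible women, and make three attempts without substitution. Relist if it proves poor.
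3. Ask every nonpregnant woman about use in the past month of each method by name, including withdrawal, rhythm and local remedies. A single "using anything?" question can miss modern as well as traditional users, even those with implants or injectables, and the programme could itself change how women answer it. This may not hold everywhere, so check by asking that question first and recording prompted answers separately in both rounds. Allow multiple methods, and add start date, source, last injection date and health worker contact.
4. Start from the Malawi DHS Chichewa wording, have additions independently back-translated, and try them with about ten women.
5. Use week one for training and a pilot outside your villages, then alternate between programme and comparison villages, finishing before September.
6. Check uploads nightly and reinterview 5 to 10% on key questions. Run the pilot data through your analysis code first.

For ethics, have the protocol, sample size, analysis plan, and questionnaire and consent forms in both languages ready. Settle assent and parental permission for those aged 15 to 17, privacy from husbands, referrals, compensation, encrypted storage, district permission and authority to reuse the list. Include consent to recontact, because following the same women shows switching most directly.

Plan to compare change between the two groups, allowing for village clustering, with identical wording in the same season at endline. Define traditional methods beforehand and report both any use and use without a modern method, since counting only the most effective method makes a woman who adds injectables to withdrawal look as though she switched. Traditional use may be too rare for more than description, so warn the NGO early.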